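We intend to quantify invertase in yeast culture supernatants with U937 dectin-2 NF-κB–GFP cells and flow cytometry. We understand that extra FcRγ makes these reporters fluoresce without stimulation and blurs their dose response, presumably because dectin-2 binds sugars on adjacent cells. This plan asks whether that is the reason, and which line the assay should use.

Extra FcRγ increases brightness and sensitivity, elevates the baseline and nearly halves channel capacity. Mannose lowers the baseline. Recognition of cellular glycans is a likely cause, although serum glycoproteins or spontaneous signaling could also explain it.

Line selection will rest on capacity, since EC50 favors the less informative cells. Lines with and without extra FcRγ will each supply about 100,000 cells over ten doses, including zero. We will bin GFP, maximize H(dose) + H(GFP) − H(dose, GFP) over dose probabilities (H = −Σp log₂p), and extrapolate subsamples of size N to 1/N = 0. The higher-scoring line will be adopted.

To examine the cause, we will compare parental, receptor-only, adaptor-only and double-expressing cells. Equally bright parental cells will mean routine background troubleshooting. Otherwise, cells will spend 48 hours in 25 mM mannose, 25 mM galactose or plain medium, with GFP and viability read after a 16-hour mock stimulation. Identically cultured parental reporters will receive submaximal TNF-α.

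If mannose alone reduces the baseline and spares the TNF-α response, we will report mannose-sensitive activity suggestive of glycan recognition. If both fall, we will test a nonbinding receptor mutant. If the baseline persists, we will first try less FcRγ.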